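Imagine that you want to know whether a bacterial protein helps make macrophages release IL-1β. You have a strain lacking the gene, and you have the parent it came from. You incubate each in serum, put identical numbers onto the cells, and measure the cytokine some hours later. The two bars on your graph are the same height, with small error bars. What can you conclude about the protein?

A quick verdict of "no role" could dismiss a protein that matters. Deleting it may increase phagocytosis, particularly after opsonization. If release is proportional to load, a mutant that is half as stimulating but ingested twice as often produces exactly your graph. Reduced ingestion would instead exaggerate the protein's importance.

First, set up both strains with and without opsonization in one experiment. Plate the inocula and compare growth in the infection medium.

Second, centrifuge briefly to synchronize contact and give the cells about 30 minutes to feed. Apply antibiotics for about an hour, confirming that they kill extracellular bacteria of both strains.

Third, wash, lyse gently, and count colony-forming units, or CFU. Percent uptake equals 100 times intracellular CFU over inoculum CFU.

Fourth, leave parallel wells in antibiotics, and later take cytokine and bacterial counts from the same wells. Percent survival equals 100 times later CFU over initial intracellular CFU.

Fifth, stain bacteria in one color before permeabilizing the macrophages and another afterward. Those bearing only the second color are internal. This catches rapidly killed bacteria that plating misses.

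Sixth, and your interpretation rests on this, compare release with and without cytochalasin D for each strain and condition, verifying the block by plating or staining. Alternatively, vary the inocula and compare matched intracellular loads. Why bother? Bacteria outside the cell can trigger IL-1β, and opsonization can raise uptake while lowering release. Evidence on uptake dependence is mixed, so test your own system. Dividing cytokine by CFU merely assumes the answer.

Now read your graph again. Equal release with more mutant inside suggests masking if the block reduces release or matched loads expose a deficit. If a verified block has no effect, uptake is not your explanation. If uptake, survival, and release all match, report no detectable contribution at comparable load, remembering that redundant stimuli could still hide one.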